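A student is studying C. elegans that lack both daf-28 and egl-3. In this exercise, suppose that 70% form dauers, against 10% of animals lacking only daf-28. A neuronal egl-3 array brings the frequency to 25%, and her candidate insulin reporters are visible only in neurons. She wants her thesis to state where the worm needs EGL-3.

**1. Which experiment matters most for her claim?**

She should remove endogenous egl-3 from neurons and from intestine, separately, in the daf-28 background and count dauers. An increase reveals a normal requirement, which she should confirm by single-copy rescue. Her array shows only that an artificial supply can help.

**2. How complete is her rescue, and what should she compare it with?**

She divides the improvement by the whole defect, giving (70 − 25)/(70 − 10), or 75%. She should calculate the same quantity for intestinal and muscle arrays, measure their expression, and score array-free siblings as negative controls. Intestine might equal or beat neurons despite having no detectable substrate, perhaps because released enzyme reaches precursors made elsewhere.

**3. If intestine rescues, can she expect it to rescue other egl-3 defects?**

She cannot. Distant rescue rests on little evidence, and laboratories get differing results without a known explanation. Oxidant survival, for instance, can be restored from particular neurons yet not from intestine. She must check each phenotype with several tissues and targeted removal.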